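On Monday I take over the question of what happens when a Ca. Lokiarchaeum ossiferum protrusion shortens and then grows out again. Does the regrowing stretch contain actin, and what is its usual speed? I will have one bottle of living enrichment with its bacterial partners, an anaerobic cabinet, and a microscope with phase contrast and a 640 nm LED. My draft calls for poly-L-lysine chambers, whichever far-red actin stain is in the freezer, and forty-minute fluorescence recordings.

I cannot leave the stain to chance. Living L. ossiferum stays almost dark with SiR-actin or FastAct_X, and I could mistake that for regrowth without actin. Original FastAct labels both its cell body and its moving protrusions, so that is the vial I need.

Nor can one recording answer both questions. This archaeon's protrusions still remodel in FastAct movies, but their measured growth is somewhere near half that of unstained ones. I will fill two chambers from the bottle and keep one free of dye. The coating has to go as well, because poly-L-lysine slows protrusions and migration in these cells.

Inside the cabinet, I will put 1 µl of FastAct stock into 999 µl of culture, load an uncoated glass chamber, and seal it. Both chambers will then sit for no less than three hours and stay anoxic throughout filming. The stained one gets a frame every ten seconds, at 50 ms and 25% LED power. Those are working settings, though not necessarily the best.

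I will film the unstained chamber by phase contrast with the LED off, and divide each regrown length by its growth time. Afterwards, I can expose it at the fluorescence settings as my blank. Unless both that blank and the bacteria in the stained chamber are dark, I will make no claim about actin.

If I am pressed for speed and fluorescence from the same protrusion, I should not assume that the dye causes the slowing. I would give halves of one culture FastAct or just its solvent, match their incubation, and follow each by phase contrast with and without red excitation. My first adjustment would be a smaller dose for a dye effect, less exposure for a light effect, or either for an effect needing both. I would then retest, requiring the same growth rate as in unstained cells without excitation.

For Monday, I am settling on FastAct for the actin images and the dye-free chamber for regrowth speed.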